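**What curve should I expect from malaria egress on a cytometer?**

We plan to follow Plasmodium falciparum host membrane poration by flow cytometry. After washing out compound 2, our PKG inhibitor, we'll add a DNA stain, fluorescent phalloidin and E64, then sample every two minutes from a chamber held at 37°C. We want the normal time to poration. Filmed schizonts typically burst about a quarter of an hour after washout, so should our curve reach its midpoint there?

**Best answer**

Most people would worry about cooling between samples, but your heated chamber covers that. I'd look instead at the fact that every cell will be measured with a drug acting on the process of interest. Such aids can reset the pace of a living system while leaving it apparently functional. Urethane anaesthesia, for example, slows the spontaneous rhythm of a degenerating mouse retina, by an unknown mechanism, while giving beautifully clean recordings.

Your equivalent is E64, which keeps porated cells from bursting so that you can count them. I suspect your midpoint will come late, and you could mistake that for normal timing.

That direction comes from microscopy, where E64 can delay both vacuole rupture and poration to about twice their usual time, with more scatter. It may also blur differences between lines. Nobody knows why, and not every lab sees it, so test your own parasites.

Film one washout with and without E64 for at least 45 minutes, comparing vacuole rupture by DIC. Get your kinetics and sampling window from the E64-free cells. Their poration normally precedes bursting by seconds, so bursting gives a close upper bound. Keep the cytometer's E64 tube as a separate test of whether poration happens.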